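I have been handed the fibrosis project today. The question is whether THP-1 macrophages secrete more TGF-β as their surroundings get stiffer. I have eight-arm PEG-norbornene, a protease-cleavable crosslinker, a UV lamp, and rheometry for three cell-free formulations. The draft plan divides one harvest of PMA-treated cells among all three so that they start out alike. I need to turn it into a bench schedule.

My main change is to cast monocytes and add PMA afterward. A shared macrophage harvest only gives me matched populations if the cells survive, and differentiated THP-1 cells can fare badly in a cure that monocytes tolerate. Radicals are the chief suspect, though detachment or unsuitable adhesion ligands might contribute.

I will start with the soft gel, suspending untreated cells at 5 million/mL in PBS containing 7 mM PEG-bound norbornene groups, 5 mM crosslinker thiols, 2 mM laminin-derived adhesion peptide, and 2 mM LAP. I will cure thin 30 µL gels at 365 nm and 10 mW/cm² for two minutes. Each then spends 72 hours in 500 µL of RPMI with 10% serum and 200 nM PMA, while control gels get no PMA. Before stimulation, I will wash at least twice and change to PMA-free medium. If baseline secretion is high, I will try longer washes or a rest.

For survival, I need live/dead confocal stacks on days 1, 3, and 7. For differentiation, I will pool four gels in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes, pipetting every ten. After spinning at 150 × g for five minutes, I will stain surface CD11b, fix, permeabilize, and stain CD68. By flow cytometry, the cells should resemble plastic-differentiated macrophages more than my untreated gel controls.

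How far can I trust this? The support comes from one cell line in one gel near 2.6 kPa, and other labs' findings are mixed. I will therefore run both checks at every stiffness and divide TGF-β by viable cell number. Otherwise, unequal survival or maturation could look like an effect on secretion. If the project turns out to require pre-differentiated cells, I will first test viability with both orders in a few gels.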